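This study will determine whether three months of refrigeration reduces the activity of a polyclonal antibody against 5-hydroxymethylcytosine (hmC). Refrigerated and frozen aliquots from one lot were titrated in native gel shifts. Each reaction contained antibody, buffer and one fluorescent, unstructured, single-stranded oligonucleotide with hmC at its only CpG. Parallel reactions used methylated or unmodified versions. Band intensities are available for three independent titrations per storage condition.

The analysis will use a conventional comparison of binding curves. Additional probes would be needed if the target were a duplex, where recognition can vary with the cytosine on the opposite strand. One polyclonal is known to bind hmC poorly opposite unmodified C while binding it opposite methylcytosine or hmC. The probe here is single-stranded and unstructured, so its hmC has no partner, and no adjustment for pairing is required.

After local background subtraction, fraction bound will be calculated for every lane as shifted/(shifted + free). It will be plotted against relative antibody concentration, and each titration will be fitted separately to estimate the concentration giving half-maximal binding. The methylated and unmodified probes will serve as specificity controls.

The primary outcome will be the ratio of half-maximal concentrations, refrigerated over frozen, with a confidence interval calculated on the log scale. A ratio clearly above one will indicate lost activity, because more antibody is needed to produce the same shift. Conclusions will be stated for binding to single-stranded hmC DNA.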